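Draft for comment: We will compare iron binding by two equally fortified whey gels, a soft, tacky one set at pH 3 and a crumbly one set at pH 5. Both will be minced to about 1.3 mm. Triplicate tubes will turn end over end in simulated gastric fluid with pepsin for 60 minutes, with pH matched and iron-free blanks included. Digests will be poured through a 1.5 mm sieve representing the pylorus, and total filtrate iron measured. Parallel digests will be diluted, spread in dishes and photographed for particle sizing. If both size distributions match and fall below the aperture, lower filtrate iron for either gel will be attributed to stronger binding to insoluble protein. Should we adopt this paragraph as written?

I need to work out what could lower filtrate iron besides binding. The gels were set at different pH, but digestion pH is matched, and millimetre pieces should largely equilibrate within the hour. Iron loading is equal, and the blanks cover iron from the reagents. Pepsin might erode one gel faster, although matching final size distributions would make a large difference less likely.

That leaves texture. Tacky pieces tumbling together can form clumps, cling to the tube and coat the mesh, while crumbly pieces are more likely to pour freely. With 1.3 mm pieces and a 1.5 mm aperture, even two stuck together could be held back, carrying their iron however weakly it is bound. Would the photographs catch that? Probably not, because diluting and spreading can separate the very clumps that blocked the sieve. The images would describe individual particles, whereas the sieve meets an undiluted slurry. Pepsin might remove the tackiness, but nothing here shows that it does.

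Now suppose nothing sticks. Every particle smaller than the aperture should then pass, along with any iron bound to it. Since the assay measures total filtrate iron, a gel that bound everything and a gel that released everything would give roughly the same answer. So the condition meant to justify the binding interpretation actually undermines it. If the particles are all small enough and iron still goes missing, physical retention is my first suspect. I think the tacky gel is the likelier one to read low, though that is only a prediction, while I am confident that this sieve cannot separate bound from dissolved iron.

I would not adopt the paragraph as written. I would keep the digestion, but centrifuge whole, unsieved digests in their own tubes and measure iron in both the clarified supernatant and the pellet, expressing pellet iron per unit of insoluble protein after allowing for trapped liquid. That supports a comparison of iron retained by insoluble protein at 60 minutes. Any sieve result should be reported only as passage through the model pylorus.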